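What does an error bar leave out? In brain imaging, one popular cleaning program starts from a random guess, and rerunning it can reverse which processing pipeline looks best. Resample the participants from a single run all day, and you will never see that spread.

In ocean ecology, feeding habits are predicted by matching RNA to a database. Swap databases and a seasonal switch can vanish, probably because gaps in the reference pass for inactive genes. In both fields, the error bar omits whatever nobody varied.

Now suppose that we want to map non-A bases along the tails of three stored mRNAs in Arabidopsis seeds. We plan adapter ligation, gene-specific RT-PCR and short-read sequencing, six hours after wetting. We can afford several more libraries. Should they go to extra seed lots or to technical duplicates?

Notice that either choice leaves the method unvaried, and so leaves its error unmeasured. Our library chemistry corresponds to the database, more than to the random start, because rerunning it won't average a bias away. In animal maternal mRNAs, these amplicons can show uridine about as often as adenosine at the tail's start while other methods see little. Nobody knows why. In seeds it is only a suspicion, but we might map the same false peak in every lot.

So reserve money for independently prepared libraries first. Make ribodepleted RNA-seq from the six-hour seeds, deep enough for a few dozen junction reads per transcript. Compare how much uridine each method finds and where, and spend further replicates on the features that agree.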